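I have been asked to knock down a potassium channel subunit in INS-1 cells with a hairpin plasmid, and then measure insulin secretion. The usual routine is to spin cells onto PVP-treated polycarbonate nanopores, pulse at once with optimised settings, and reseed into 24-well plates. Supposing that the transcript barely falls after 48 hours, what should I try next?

Everything downstream rests on a contact made moments before it is used. Being forced against a surface is different from adhering to it, and without prompt adhesion, a passage into the cell probably stays poorly sealed.

Here that would leave most cells without any hairpin. Their normal transcript would swamp the signal, and I might discard a good design.

I should therefore change the membrane first. Centrifuged INS-1 cells receive very little plasmid through PVP-treated or bare polycarbonate, and fibronectin seems no better at this short delay. A thin alumina coat raises delivery dramatically, probably by improving the early seal. I will order membranes with 200 nm pores and about 12 nm of alumina, applied by atomic layer deposition, and compare immediate uptake of labelled plasmid against our usual ones. Once uptake is good, I will repeat the knockdown with the same hairpin.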